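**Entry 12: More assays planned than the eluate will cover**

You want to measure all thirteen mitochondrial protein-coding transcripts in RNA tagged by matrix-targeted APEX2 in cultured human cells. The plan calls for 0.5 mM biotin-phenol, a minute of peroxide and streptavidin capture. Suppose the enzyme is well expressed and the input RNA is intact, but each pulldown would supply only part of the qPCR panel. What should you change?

Switch to 5 mM biotin-aniline, loaded for 30 minutes at 37°C. Your present dose comes from protein labeling and limits how much RNA is recovered from the matrix of cultured human cells. Simply using tenfold more biotin-phenol lifts yield but also substantially increases off-target RNA. Biotin-aniline at 5 mM gives extra material while largely preserving specificity. Cutting the peroxide exposure to 10 seconds sacrifices little of that gain. After loading, therefore, apply 1 mM peroxide for 10 seconds, quench three times and extract straight away for your usual capture.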